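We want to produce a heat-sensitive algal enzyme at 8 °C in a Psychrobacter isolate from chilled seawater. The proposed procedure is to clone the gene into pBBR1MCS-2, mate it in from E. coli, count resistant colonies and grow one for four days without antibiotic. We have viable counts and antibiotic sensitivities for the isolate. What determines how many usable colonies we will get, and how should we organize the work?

A recipient forms a resistant colony only after several events. Let t be the probability that it receives DNA, s the probability that this DNA then escapes restriction, r the probability that the surviving plasmid establishes replication, and g the probability that the resulting cell grows on the selection plate. For N recipients, the expected colony count is

C = N × t × s × r × g.

Optimizing the mating mainly raises t. If r is zero, C is zero whatever t may be. This can happen with pBBR1 in Psychrobacter, despite its wide host range elsewhere. A replication module from a native plasmid addresses r directly. Findings differ among laboratories, and plain pBBR1MCS-2 works in at least one strain, so your own isolate must decide the matter.

The procedure follows from this product.

1. Give r its best chance by choosing a shuttle with a Psychrobacter replicon, an E. coli origin, a suitable marker and a transfer origin. If necessary, insert a native replication gene with its promoter and origin into pBBR1MCS-2 without interrupting existing functions. Avoid replicons closely related to resident plasmids.
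2. Mate the empty shuttle and the plain vector into the isolate under identical conditions. Calculate C/N for each, correcting for dilution.
3. Compare the frequencies. With the same donor strain, backbone and marker, t, s and g should be roughly alike, so colonies from the shuttle alone point to r.
4. If both counts are zero, any factor could be responsible. Check the donors with a permissive host, then examine selection, restriction and other replicons.
5. Purify colonies and recover intact plasmid, since resistance alone does not prove replication.
6. Grow transconjugants for four days at 8 °C without antibiotic, plate without selection and test the colonies. Retention equals resistant colonies divided by colonies tested.

Clone the enzyme gene only after a backbone has both established itself and persisted.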